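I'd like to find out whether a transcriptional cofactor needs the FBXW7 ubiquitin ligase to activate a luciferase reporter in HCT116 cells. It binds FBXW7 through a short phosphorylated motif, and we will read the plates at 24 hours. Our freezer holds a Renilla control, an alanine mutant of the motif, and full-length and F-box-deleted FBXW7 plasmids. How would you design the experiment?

Start by asking where each available tool acts. Two of yours land on the same few residues. Short motifs can serve several binding partners, and either removing the foothold or occupying it can shut them all out. Two experiments then share one ambiguity, however well they agree.

The alanine mutant removes the cofactor's foothold, and truncated FBXW7 occupies it. If some other protein binds there to drive transcription, both would dim the reporter and you would wrongly credit the ligase. Finding full-length FBXW7 harmless wouldn't exclude this, since it might simply release the motif more readily.

I can't say that this happens with your cofactor. The concern comes from HIV-1 Vpu and a related receptor, β-TrCP, and even there labs differ on whether the ligase is needed. You will have to check your own cells.

Treat those plasmids as tests of the motif, and build the main experiment around the endogenous receptor. Use parental cells, a knockout that removes every FBXW7 isoform, and that knockout with receptor added back. Knockdown is weaker, because activity that survives it may be running on leftover protein. Confirm that a known substrate, such as cyclin E, is stabilised. Give each line empty vector, wild-type cofactor or motif mutant, and divide by that line's empty-vector signal.

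If wild type still beats the mutant in the knockout, the motif probably has a role beyond FBXW7. If it sinks to the mutant's level and recovers on add-back, the motif-dependent activity needs the ligase in these cells.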